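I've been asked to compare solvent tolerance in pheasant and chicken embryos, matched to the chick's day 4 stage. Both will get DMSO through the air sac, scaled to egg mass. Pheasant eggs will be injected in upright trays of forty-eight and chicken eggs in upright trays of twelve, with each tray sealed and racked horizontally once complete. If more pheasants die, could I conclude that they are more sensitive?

The doses match, but the batch sizes don't, and batch size sets how long an individual waits before being moved. If the waiting position keeps it close to a concentrated liquid, equal doses need not mean equal exposures.

For early chicks, a few minutes upright after this injection reportedly increases deaths. The probable reason is that the embryo floats up under the air sac, where the solvent is strongest. I don't know that pheasants respond alike, but their embryos float too, and they would stand about four times as long on average. I could end up reporting a species difference that was produced by tray size, so the conclusion wouldn't be safe.

I'll make the single egg my unit of work. With paraffin ready and the species alternating, I'll inject one, seal it and lay it horizontally within seconds, before picking up another, and keep them all horizontal during incubation. Each species will have uninjected controls. To check my suspicion, I'll also leave some extra dosed pheasant eggs standing for ten minutes, which should raise their losses if the wait matters.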